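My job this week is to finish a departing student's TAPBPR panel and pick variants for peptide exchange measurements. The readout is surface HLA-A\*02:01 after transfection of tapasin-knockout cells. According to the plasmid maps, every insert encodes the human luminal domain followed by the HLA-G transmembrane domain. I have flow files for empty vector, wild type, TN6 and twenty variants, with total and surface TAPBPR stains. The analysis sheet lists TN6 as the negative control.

Is TN6 a fair negative here? It would be a poor one if these proteins had TAPBPR's own transmembrane domain and tail. That form remains mostly in the ER and Golgi, where TN6 can still restore surface HLA-A2, probably by helping nascent molecules fold. Rescue would then tell me little about editing.

These inserts all carry the HLA-G anchor, though. It lets the protein reach the surface, and rescue in this format reflects engagement of folded MHC-I, which TN6 has lost. The allotype is also the one for which this behavior is established. I have no reason to reclone anything, and I'll use the sheet as written.

I'll gate all samples alike and calculate (variant − vector)/(wild type − vector) from HLA-A2 fluorescence. As in any run, I'll check that the positive control rises clearly above vector and the negative sits near it. The TAPBPR stains will show whether a weak variant was simply poorly made or poorly delivered. The strongest rescuers then go forward for purification and direct exchange measurements.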